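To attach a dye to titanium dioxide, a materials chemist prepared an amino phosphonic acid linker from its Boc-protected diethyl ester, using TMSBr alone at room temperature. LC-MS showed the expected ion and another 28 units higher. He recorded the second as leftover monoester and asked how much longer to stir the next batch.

Such a peak arises either from incomplete cleavage or when liberated ethyl bromide attacks the unmasked amine, which needs no added base. Longer stirring could worsen the latter. After desalting, an ethyl methylene near 3.9 ppm indicates ester, whereas one near 3.2 indicates N-ethyl. If it is N-ethyl, he should remake the linker with 3-mercaptopropyl silica and triethylamine, three to four equivalents each, in dry acetonitrile before adding about eight equivalents of TMSBr cold. This trap has precedent only with piperidines, so he should check a small batch first.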